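In human serum, *Staphylococcus aureus* stops dividing but keeps accumulating a wall polymer called teichoic acid. The export inhibitor targocil can fail to prevent this at doses far above those that stop growth in broth. Why it fails is unknown.

Wheat offers a second example. Lines that resist common bunt, a fungal disease, in field plots can fail when artificially chilled and raised under glass. Extended cold probably both favours infection and weakens resistance.

No common mechanism is established, but in both cases an artificial test promises a susceptibility that the real setting doesn't deliver.

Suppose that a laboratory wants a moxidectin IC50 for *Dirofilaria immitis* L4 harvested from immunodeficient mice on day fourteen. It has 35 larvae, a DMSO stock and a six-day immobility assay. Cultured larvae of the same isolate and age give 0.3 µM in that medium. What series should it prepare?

The benchmark was set under substitute conditions, and so is liable to exaggerate sensitivity. Cultured larvae stand where the broth bacteria and indoor wheat stood, while the mouse supplies the real setting. A series ending at a few micromolar would miss the curve, and the isolate might be mislabelled resistant.

The size of the gap has to be learned from the worms. Host-reared L4 have a moxidectin IC50 of approximately 50–65 µM, on limited evidence. Cultured L4 remain active but are small and often incompletely moulted, which probably explains their sensitivity.

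Allocate five larvae each to vehicle and 0.3, 3, 10, 30, 60 and 100 µM. Test solubility in complete medium first, give the control the highest DMSO level, and report concentrations as nominal.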